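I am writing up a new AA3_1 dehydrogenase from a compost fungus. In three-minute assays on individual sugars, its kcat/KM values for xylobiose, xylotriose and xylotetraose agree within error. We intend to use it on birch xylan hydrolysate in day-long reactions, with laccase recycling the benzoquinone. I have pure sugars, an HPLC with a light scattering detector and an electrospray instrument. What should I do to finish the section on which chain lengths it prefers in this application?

The essential experiment is to follow every sugar and its acid in one mixture under your conversion conditions. Short assays can understate a preference for longer chains, and even matching time courses in separate tubes do not exclude one.

1. Prepare triplicates of each sugar alone and of all three together. Start with 5 mM of each, 0.2 mM benzoquinone and a threefold excess of laccase activity in 10 mM ammonium acetate.
2. Add about 1 mU of dehydrogenase per micromole of reducing ends. The mixture therefore gets three times as much of both enzymes.
3. Sample at 1, 3, 7 and 24 hours, adjusting after a pilot. Partial conversion matters most, because finished reactions all look alike.
4. Separate the sugars and acids by hydrophilic interaction chromatography, giving each its own quadratic light scattering calibration. Make acid standards by complete oxidation with oligosaccharide oxidase plus catalase.
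5. For quick screening, use negative-mode electrospray with ammonium chloride. Each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Calculate product/(product + substrate) from peak heights, but calibrate against chromatography, since midway estimates can be roughly 20 percentage points high.
6. Confirm that sugar plus acid stays constant for each length. A contaminating hydrolase can make long chains appear preferred.
7. From the fractional conversions f, calculate ln(1 − fA)/ln(1 − fB) for each pair. Compare it with their kcat/KM ratio, allowing for the uncertainty in both. Simple competition keeps it constant, so test added acids if it drifts.

The evidence for this effect is narrow and largely semi-quantitative, and its cause is unknown, so your enzyme could differ in direction or size. For now, write that the individual efficiencies are similar but that longer chains may still be consumed first.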